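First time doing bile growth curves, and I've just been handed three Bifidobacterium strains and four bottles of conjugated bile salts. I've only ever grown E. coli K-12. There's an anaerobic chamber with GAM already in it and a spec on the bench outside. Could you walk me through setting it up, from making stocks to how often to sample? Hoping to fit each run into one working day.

I'd start with one strain per day, testing each salt plus a bile-free control, in triplicate. Use 0.1%, except for glycodeoxycholate if you have it. Start that at 0.05%, because at 0.1% it can gradually set GAM and prevent sampling. Bifidobacteria grow more slowly than K-12 and need no shaking, but everything must be oxygen-free.

1. Make 5% (w/v) stocks of the sodium salts in water, filter-sterilise, and freeze in aliquots.
2. Check that your GAM is broth, since the semisolid version contains agar. Put stocks and plasticware in the chamber at least overnight, with caps loose.
3. Streak the strains on GAM agar and grow anaerobically at 37°C for 48 to 72 hours. Start broth cultures the afternoon before your run, allowing 16 to 18 hours.
4. Prepare 15 tubes with 9.8 mL GAM and 0.2 mL stock, or water for controls. For glycodeoxycholate, use 0.1 mL stock plus 0.1 mL water. Add an uninoculated blank for each condition and prewarm everything.
5. First thing in the morning, inoculate to OD600 0.05 to 0.1 and keep the tubes at 37°C in the chamber.
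6. Sample at time zero and hourly for eight hours. Mix well, since bifidobacteria clump, and transfer 0.7 mL to semi-micro cuvettes, checking that this covers your spec's beam. Take only the cuvettes out, read promptly against the matching blanks, and dilute above OD 0.6.
7. Take a 24 hour reading and the final pH, because a long lag can look like complete inhibition.

Compare growth rates from log OD plots against each strain's control, and repeat on three separate days. A practice run will show whether eight hours is enough. If it isn't, start from an actively growing subculture.

Glycodeoxycholate is usually the most inhibitory, and 0.05% may not stay liquid with every strain, so include the salts in that practice run and tilt cultures and blanks hourly. If one thickens, discard its readings and lower the concentration. If it precipitates as cultures acidify, buffer all conditions with 100 mM MOPS at pH 7, or use plate counts. To compare the salts' toxicity directly, also run all four at 1 mM.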